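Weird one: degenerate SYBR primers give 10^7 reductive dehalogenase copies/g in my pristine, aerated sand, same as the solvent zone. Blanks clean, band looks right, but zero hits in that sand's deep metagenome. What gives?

Most likely your primers are amplifying something else. Degenerate primers can give a convincing band from unrelated DNA, SYBR counts it all, and equal counts in such different zones suggest background. In order of likelihood:

1. The product is off-target. Compare melts, then deep-sequence the amplicons from both zones, because even a matching Sanger read can hide many individually rare products. This is the deciding test. Search a general database so that unrelated genes are recognised, and calculate each sample's fraction of dehalogenase reads, with and without unresolved reads counted as target. Multiplying the counts by it gives a rough check on whether the zones differ. If the fraction is low, raise the annealing temperature, lower the primer concentration or redesign around confirmed local sequences, then sequence again.

2. The genes are real, but your search missed them. Some aerobes carry divergent reductive dehalogenases, and rare genes often fail to assemble. Search the raw reads with DIAMOND against a broad dehalogenase set, then with your amplicon sequences.

3. The count is miscalculated, or the metagenome is too shallow. Requantify the standard, check the per-gram arithmetic and measure 16S. At 10^9 cells/g, your result implies about one copy per hundred genomes, so expect roughly one read for every hundred recA reads.

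If the sequences match your standard or the solvent-zone dehalogenases exactly, suspect carryover during sampling or extraction, which PCR blanks won't catch, and extract fresh sand.

Until this is settled, treat the solvent-zone number as possibly inflated too. If the solvents are chlorinated ethenes, fall back on probe assays for tceA, vcrA, bvcA and Dehalococcoides 16S.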